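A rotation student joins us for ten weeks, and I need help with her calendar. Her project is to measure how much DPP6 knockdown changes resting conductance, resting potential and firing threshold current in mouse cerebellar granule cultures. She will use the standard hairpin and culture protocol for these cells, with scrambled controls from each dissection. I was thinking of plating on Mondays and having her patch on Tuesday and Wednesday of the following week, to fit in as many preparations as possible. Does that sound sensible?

Move her recordings back by a week. Your calendar puts her at 8–9 days in vitro, when this knockdown changes resting conductance much less than it does at about two weeks, presumably because the neurons have yet to mature electrically. She might detect something against the scrambled controls, but she would finish the rotation with an underestimate of the later effect. Additional young preparations would only make that underestimate more precise.

Aim for days 14–18. By then the cells' electrical properties have settled and they fire strongly and repetitively. In that window she can expect the knockdown to depolarise them, raise their input resistance and sharply reduce the current required for a spike.

With Monday as day 0, those days run from Monday to Friday two weeks later. Plate every week so that the wait costs her time only once, and let her practise on spare coverslips meanwhile. Keep scrambled and knockdown cells together in every session. Start the first culture a week before she arrives, and book the rig from her second Monday.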